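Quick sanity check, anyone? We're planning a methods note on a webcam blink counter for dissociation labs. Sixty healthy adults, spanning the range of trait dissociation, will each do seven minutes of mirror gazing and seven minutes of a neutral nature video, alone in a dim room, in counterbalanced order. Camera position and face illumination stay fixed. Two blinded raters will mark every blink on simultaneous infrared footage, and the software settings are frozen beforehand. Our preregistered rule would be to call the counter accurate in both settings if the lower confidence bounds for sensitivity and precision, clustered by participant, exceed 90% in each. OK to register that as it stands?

Mirror gazing may produce staring, drooping lids and partial blinks, while the video may draw the eyes around the screen. Scoring each condition separately exposes those differences, and requiring precision as well as sensitivity stops false detections from cancelling missed blinks. Frozen settings prevent tuning to the sample, clustering handles people who blink a great deal, and counterbalancing spreads fatigue. Screen glow could favour one condition, but you have fixed face illumination. If the mirror put a second face in view, any resulting errors would count against the software.

The infrared recording is the one part of the setup that other labs will leave out. In a dim room it will presumably need an illuminator, and that lights the face for any sensor able to see it. Webcams have infrared-blocking filters of varying quality, and some pass an appreciable amount, particularly around 850 nm. With little visible light, the leak could brighten the eyelids, reduce noise and shorten the automatic exposure. Many webcams also lower their frame rate in darkness, so extra light could determine whether a brief blink is captured at all.

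Your counter might then clear 90% in both conditions, with perfectly valid confidence bounds, and perform worse for everyone who uses it without the reference camera. Holding illumination constant would not reveal this, since the help would be present throughout, and neither would blinding the raters. It is only a risk, because your webcam may be well filtered, but it bears directly on the claim you want to publish.

Before registering, seat someone in the actual dim setup and switch the infrared source on and off, comparing the webcam's face brightness, noise, exposure and delivered frame rate. If nothing changes, register the rule as it stands. If something does, put an infrared-blocking filter on the webcam or move to a weaker 940 nm source until the difference disappears, then register the same rule with that hardware specified.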